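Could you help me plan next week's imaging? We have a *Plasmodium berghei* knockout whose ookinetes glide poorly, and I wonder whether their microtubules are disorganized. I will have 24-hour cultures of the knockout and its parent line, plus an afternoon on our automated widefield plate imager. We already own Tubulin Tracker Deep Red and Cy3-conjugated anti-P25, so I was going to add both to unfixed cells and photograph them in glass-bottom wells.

Give the ookinetes 2 minutes in 250 µg/mL L-α-lysophosphatidylcholine, and wash them, before you add any dye. Although the probe is sold as cell-permeant and stains early zygotes directly, it barely labels intact 24-hour ookinetes, which seem to keep it out. Without this step, both lines could look as though they had no microtubules.

Here is the order of work.

1. Make enriched PBS by adding HEPES to 2 mM, glucose to 2 mM, sodium bicarbonate to 0.4 mM and BSA to 0.01%.
2. Harvest both lines together and break up clumps through a 26-gauge needle. Set aside part of each as an untreated control.
3. Apply the 2-minute treatment to the remainder in enriched PBS, then wash in that buffer.
4. Incubate every sample with Tubulin Tracker at 1:2000 and your antibody in enriched PBS for 45 minutes at room temperature.
5. Resuspend in Dulbecco's PBS without calcium or magnesium, pass through 40 µm mesh, load the wells and image.
6. Have the software pick ookinetes by P25, circularity and aspect ratio, ignoring tubulin.
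7. Record what proportion of each line labels, and compare the arrays in those cells.

Look at the parental wells first. You want staining along the cell periphery that appears only after treatment. This check matters because the evidence is slim and other groups' experience is mixed. If very few cells label, try different concentrations and exposure times, and keep the mildest that gives signal without distorting them.

Some cells will stay dark even in a good preparation, so darkness alone is not a knockout phenotype. Verify any suspected defect by electron microscopy or immunofluorescence on fixed cells. Finally, use separate, untreated cells for gliding assays, since survival and motility after this treatment have not been established.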